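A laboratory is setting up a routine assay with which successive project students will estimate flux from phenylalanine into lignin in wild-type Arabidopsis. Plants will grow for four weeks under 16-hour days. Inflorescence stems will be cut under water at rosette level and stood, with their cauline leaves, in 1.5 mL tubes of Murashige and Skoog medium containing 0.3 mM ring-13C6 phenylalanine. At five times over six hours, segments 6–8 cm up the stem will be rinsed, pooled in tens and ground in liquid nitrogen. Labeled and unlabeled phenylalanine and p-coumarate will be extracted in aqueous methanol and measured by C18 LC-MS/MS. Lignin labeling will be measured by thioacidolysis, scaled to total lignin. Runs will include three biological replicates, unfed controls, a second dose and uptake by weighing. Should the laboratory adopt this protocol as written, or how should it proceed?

A flux estimate requires that enough label reach tissue that is actively making lignin. Cutting under water limits embolism, the cauline leaves sustain transpiration, and weighing confirms uptake, so outright feeding failure is unlikely. Added phenylalanine could enlarge the precursor pool and raise flux, but the second dose tests for that. The ring carbons survive both deamination and thioacidolysis, so the six-unit mass shift is retained. Thioacidolysis releases only ether-linked units, which makes scaling to total lignin approximate, though acceptable for a consistent wild-type assay.

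The sampling position is harder to defend. After four weeks of long days, stems may be only roughly 10 to 15 cm tall, depending on bolting date. A segment 6 to 8 cm up could therefore lie in or near the elongating region, where lignification is largely confined to vessels and the interfascicular fibres have barely begun secondary wall formation. Small differences in height between students' batches would also change the developmental stage sampled.

Delivery compounds this problem. Phenylalanine enters at the cut and is withdrawn by lignifying tissue as it rises, while cauline leaves divert part of the stream. The upper segment may thus receive less label and deposit less of it. Measuring precursor enrichment corrects for dilution, but cannot rescue a lignin signal that barely clears background within six hours. Weighing would not expose this, because it records liquid entering the whole shoot. Basal tissue contains more pre-existing lignin, but receives label first and is actively lignifying at this age.

The laboratory should adopt the protocol with one change: sample near the base, roughly 0.5 to 2.5 cm above the cut, discarding the wounded end and rinsing as planned. It is fairly likely that the higher segment would give weak, variable labeling that poorly represents lignifying stem, although the size of that risk depends on how tall the plants are.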